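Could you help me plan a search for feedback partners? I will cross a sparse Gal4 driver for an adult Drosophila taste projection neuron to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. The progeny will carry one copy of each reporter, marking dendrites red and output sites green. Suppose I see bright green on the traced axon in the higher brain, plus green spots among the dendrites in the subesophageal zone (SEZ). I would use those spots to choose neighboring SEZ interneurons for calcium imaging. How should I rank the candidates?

The usual approach is to rank candidates by their overlap with the green spots, but that assumes the spots are your neuron's output sites. In adult flies, this stock gives green SEZ staining with different taste projection neuron drivers, including sparse ones, whether the cells have dendrites or terminals there. Stray reporter expression is the likeliest explanation, although other labeled neurons, marker spilling into dendrites and real synapses are also possible. Repeating the cross cannot separate these, so work in this order.

1. Cross the reporter stock to flies without Gal4. This is the cheapest check, and its progeny match your single reporter copy. Leaving out the primary antibody cannot replace it, because that does not test for unwanted GFP expression.
2. Stain several control brains beside your experimental brains, and image them all with identical settings.
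3. Compare matching SEZ locations. If the controls show the pattern, call it background and keep only signal clearly above their range, or try another reporter. Do not exclude the whole region, since real terminals can lie there. If the controls are blank, expression without Gal4 does not explain the spots, but they still need the next two steps.
4. For the remaining spots, first try labeling the neuron's membrane in a third color, preferably in single-cell clones. Check that the spots follow its branches in single optical sections, because projections superimpose objects at different depths.
5. See whether an independent release-site marker, such as tagged Bruchpilot-short, labels those same branches. Give it its own control without Gal4.

Meanwhile, report SEZ input and higher brain output, and mention the green staining near the dendrites without calling it output. Rank interneurons only by their proximity to sites that pass steps 4 and 5. If none pass, direct your partner search to the axon terminals.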